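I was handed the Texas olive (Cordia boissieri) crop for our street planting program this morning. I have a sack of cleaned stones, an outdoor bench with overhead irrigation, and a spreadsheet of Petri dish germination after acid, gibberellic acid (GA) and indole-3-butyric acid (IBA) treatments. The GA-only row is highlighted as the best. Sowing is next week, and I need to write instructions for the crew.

Ordinarily I would copy the winning row, but GA alone can fail in draining soil while a combination that lost in dishes succeeds. Perhaps watering leaches hormone from unscarified stones. So I'll keep all three steps: 95% sulfuric acid for 120 minutes with proper protection, then neutralizing, washing and drying; 100 mg/L GA for 24 hours, then drying; and finally 3% IBA powder. The evidence is thin, so I'll sow small untreated, single-treatment and acid-plus-GA groups alongside. Nothing gets dropped until I have at least two months of seedling counts from that bench.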